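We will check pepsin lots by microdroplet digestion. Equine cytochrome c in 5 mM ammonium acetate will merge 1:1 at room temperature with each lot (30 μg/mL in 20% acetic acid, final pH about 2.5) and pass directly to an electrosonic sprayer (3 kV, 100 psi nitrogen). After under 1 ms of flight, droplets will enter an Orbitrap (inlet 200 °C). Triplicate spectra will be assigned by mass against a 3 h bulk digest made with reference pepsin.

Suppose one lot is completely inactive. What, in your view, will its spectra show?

Electrosonic spraying is a soft ionisation method, and acetic acid at pH 2.5 unfolds cytochrome c while leaving pepsin to cut it. Acid alone can cleave beside aspartate, but appreciable cleavage takes minutes to hours at high temperature. Room-temperature mixing, a submillisecond flight and a brief passage through the 200 °C inlet, with evaporation cooling the droplets, fall far short of that.

The inactive lot will therefore give intact cytochrome c in all three spectra, as a series of multiply charged ions deconvoluting to about 12,360 Da, with the covalently bound haem retained. The peptide pattern of the reference digest will be essentially absent, and the lot will clearly fail.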